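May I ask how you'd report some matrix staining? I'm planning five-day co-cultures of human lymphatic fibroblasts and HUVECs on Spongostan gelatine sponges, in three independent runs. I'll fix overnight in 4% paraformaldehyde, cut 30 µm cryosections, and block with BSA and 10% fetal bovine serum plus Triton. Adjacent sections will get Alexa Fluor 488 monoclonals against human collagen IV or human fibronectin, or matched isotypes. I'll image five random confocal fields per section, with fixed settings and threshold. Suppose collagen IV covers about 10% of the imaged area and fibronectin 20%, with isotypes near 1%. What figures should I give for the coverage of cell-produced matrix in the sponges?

Because the scaffold is made from collagen, the first question is whether the antibodies stain the sponge itself. Spongostan is denatured porcine collagen, predominantly type I. A monoclonal against human collagen IV is unlikely to recognize it, and gelatine processing should leave little intact basement membrane or fibronectin. Explaining 10–20% coverage would require widespread staining of the sponge walls. Isotypes near 1% also show that autofluorescence and nonspecific antibody sticking contribute little at this threshold.

A more specific concern is that fibronectin binds gelatine. Bovine fibronectin from the blocking serum, or from serum in the medium, could coat the walls, and isotypes would not reveal it. This matters only if the clone also recognizes bovine fibronectin. A human-specific clone would ignore it, whereas a cross-reactive one could inflate the figure substantially, so the clone's stated reactivity should be checked. Such a coating would outline the walls smoothly, even far from cells, unlike cell-associated fibrils. Fibroblasts and endothelial cells make both proteins abundantly over five days, so cellular production remains the likeliest source of these signals.

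Triton also exposes protein still inside cells. That protein is cell-produced, but it means the measurement is best described as immunopositive area, without claiming that all of it is assembled extracellular matrix.

The figures to give are about 10% of imaged area for collagen IV and 20% for fibronectin, with the 1% isotype background stated, or about 9% and 19% if explicitly background-subtracted. They should be reported separately, with variation across the three runs, because the proteins can overlap and the imaged area includes pores. No scaffold correction is expected with human-specific clones. If bovine reactivity is listed or unknown, a cell-free sponge taken through the same medium, block and stain is needed before attributing the full fibronectin figure to the cells.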